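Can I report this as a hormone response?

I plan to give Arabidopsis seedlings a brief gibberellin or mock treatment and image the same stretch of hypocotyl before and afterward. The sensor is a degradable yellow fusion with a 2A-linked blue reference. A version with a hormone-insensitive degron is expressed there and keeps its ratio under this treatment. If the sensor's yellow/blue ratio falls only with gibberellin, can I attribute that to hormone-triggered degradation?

The usual approach reads a lower ratio as more degradation. Its weakness is that ratios can differ without a degron, as one reporter's unexplained dip at the inflorescence meristem center shows. That matters when you compare regions.

You are following the same tissue through a treatment, and your insensitive version doesn't respond. A fixed positional bias cannot explain a fall under those conditions. Keep imaging and processing constant, calculate each nucleus's yellow/blue ratio, and compare the change with the mock. If it falls only with gibberellin, report hormone-triggered degradation.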